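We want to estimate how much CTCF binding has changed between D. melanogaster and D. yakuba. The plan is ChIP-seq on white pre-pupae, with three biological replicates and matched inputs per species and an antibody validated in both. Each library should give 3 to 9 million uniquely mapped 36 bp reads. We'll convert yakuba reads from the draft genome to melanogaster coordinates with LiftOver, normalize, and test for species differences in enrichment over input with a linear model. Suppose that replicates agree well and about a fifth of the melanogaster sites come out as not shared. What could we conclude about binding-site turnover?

The first thing to weigh is whether thin coverage in one species could make conserved sites look lost. The fly's mappable genome is roughly 120 Mb, so 3 to 9 million reads give about 12 to 40 reads per 500 bp window in each input library. A site enriched severalfold will have many more in the ChIP, and you have three replicates per species. That is adequate depth for a factor with sharp peaks like CTCF.

For coverage to explain a fifth of the sites, hundreds of them would have to be poorly sampled in yakuba alone and still be scored as different. Your design works against that. A region that maps poorly loses reads from both ChIP and input, and because you test the difference in enrichment, sparse counts mainly reduce power to call a change. Good replicate agreement also argues against sampling noise. Assembly gaps and failed conversions should affect a small share of euchromatic sites between such close species, and those can simply be treated as unscorable.

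You could conclude that roughly 20% of melanogaster CTCF sites have diverged in binding from yakuba at the white pre-pupal stage, while about 80% show no detectable change. That is substantial turnover, encompassing large changes in occupancy as well as outright presence or absence. Assigning individual changes to gain in melanogaster or loss in yakuba would take an outgroup.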